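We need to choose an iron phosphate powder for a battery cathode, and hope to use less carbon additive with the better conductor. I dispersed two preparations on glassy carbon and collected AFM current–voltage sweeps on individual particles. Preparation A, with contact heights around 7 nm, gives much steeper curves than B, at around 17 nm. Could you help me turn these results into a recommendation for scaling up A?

Each curve records all the current passing between tip and carbon, including any leakage. That contribution can persist to some 20 nm, well past tunnelling distances, so A may look better simply because the tip sits lower. Hold the recommendation until you have checked this on your instrument, since findings vary among labs and some see a far shorter reach.

Put vaterite and gold particles spanning both height ranges on glassy carbon. Vacuum-dry them and your powders overnight, then measure in dry conditions with matching tips and settings. For each sweep, subtract the substrate's z position from the tip's contact position, and plot zero-bias dI/dV against that height. Most importantly, locate the height beyond which vaterite reads as noise while gold remains strongly conducting. Attribute slopes to your powders only beyond it.

If either powder falls short, its result is undecided. Probe thicker, continuous pieces for supporting evidence, since loose aggregates can falsely appear insulating. Even valid slopes give only a qualitative answer, so settle the carbon loading by testing actual electrodes.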